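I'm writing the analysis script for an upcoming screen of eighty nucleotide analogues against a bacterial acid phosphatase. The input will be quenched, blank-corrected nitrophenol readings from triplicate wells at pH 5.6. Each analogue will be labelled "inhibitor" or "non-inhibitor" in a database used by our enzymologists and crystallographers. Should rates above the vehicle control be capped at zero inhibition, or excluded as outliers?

Do neither. Your script would turn an observation made in particular circumstances into a permanent property of the compound. Effects can weaken or reverse when circumstances change, and people reading an unqualified label have no way to know that.

The circumstance being dropped here is pH. Something that raises an acid phosphatase's rate at pH 5.6 can lower it at pH 8. Support for this is limited and the explanation is unsettled, so you can't relabel stimulators as inhibitors either. Still, reproducible stimulation suggests an interaction. Capping would erase that clue, and your colleagues might pass over a real inhibitor.

The script needs more input. Have all eighty assayed at pH 8 as well, including those that do nothing in acid, with a linear time course established in each buffer. Store one value per compound per pH, namely its rate divided by the vehicle rate at that pH. Leave values above one intact, and flag reproducible ones for a dose series across pH. Never average the columns, because opposite effects could cancel. Assign "inhibitor", with the pH, when either value is reproducibly below control scatter, and allow a negative label only when both have been measured and neither qualifies.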